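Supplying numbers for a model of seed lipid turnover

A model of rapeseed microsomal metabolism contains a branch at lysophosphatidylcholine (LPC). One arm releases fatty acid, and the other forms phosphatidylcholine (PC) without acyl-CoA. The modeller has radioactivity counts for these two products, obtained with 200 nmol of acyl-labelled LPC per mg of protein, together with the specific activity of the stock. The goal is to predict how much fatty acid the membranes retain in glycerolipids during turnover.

These counts cannot safely define the branch, because excess LPC can shift the main product from PC to fatty acid. Measure endogenous LPC per tube, E, and repeat with an added amount, A, at or slightly below it. For scale, safflower microsomes contain about 14 nmol/mg. The dose effect is poorly documented, so check 0.5–5 times E.

Let T be counts in PC plus diacylglycerol, its probable downstream product, and H be fatty acid counts. The retained fraction in vitro is T/(T + H). PC formed is approximately T/(2S), where S is stock specific activity multiplied by A/(A + E).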